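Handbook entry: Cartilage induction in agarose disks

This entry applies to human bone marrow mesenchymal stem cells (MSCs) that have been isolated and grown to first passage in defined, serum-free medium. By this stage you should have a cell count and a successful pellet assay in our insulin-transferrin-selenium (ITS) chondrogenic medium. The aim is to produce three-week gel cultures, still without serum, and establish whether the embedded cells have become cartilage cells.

Keep 5% SPE-IV expansion medium in the induction medium for all 21 days. Without it, MSCs that thrive as pellets can die in agarose.

1. Combine high-glucose DMEM with 5% SPE-IV, 1% ITS, 1 mM sodium pyruvate, 50 µg/mL ascorbate-2-phosphate, 100 nM dexamethasone, 1% penicillin/streptomycin, 50 ng/mL BMP-2 and 10 ng/mL TGF-β3. This supports both survival and differentiation. ITS+ is no proven substitute, because the protective component is unknown.
2. Cast 100 µL disks of 2% low-melting agarose at 9 million cells/mL. Reserve some for unsupplemented medium, since chondrocyte and pellet controls survive either way and reveal nothing.
3. Feed daily for three days, then every two to four days, to replenish nutrients and growth factors.
4. Near day 10, compare both groups by live/dead staining, because the dose rests on one laboratory's experience. Leave gels undigested, as release may kill cells.
5. On day 21, measure intracellular procollagen IIB in viable released cells, because collagen matrix may not have appeared yet.
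6. With any other expansion medium, titrate around 5% and repeat both checks, since formulations differ.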